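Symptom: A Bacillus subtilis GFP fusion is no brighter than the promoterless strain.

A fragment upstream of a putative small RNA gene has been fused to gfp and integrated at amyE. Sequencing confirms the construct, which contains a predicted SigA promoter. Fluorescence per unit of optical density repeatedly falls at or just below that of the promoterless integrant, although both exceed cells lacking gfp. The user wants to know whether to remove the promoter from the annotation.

Possible causes: The fragment may be inactive, or it may contain a weak promoter while also reducing background expression, for instance by interrupting read-through. The promoterless integrant would then overstate the background, however reproducible its reading.

Action: Measure background with the fragment still in place.

1. Identify −10 candidates on both strands, using mapped RNA starts where available.
2. Since SigA is the sigma-70 counterpart, replace each conserved −11 adenine with thymine. Change nothing else, and avoid regulator sites.
3. Where several promoters face gfp, build individual mutants and one lacking them all. The last supplies the baseline.
4. Read all strains together in one medium. Subtract the baseline mean from the intact mean, adding the standard errors of independent cultures in quadrature.

Interpretation: A repeatable loss of fluorescence supports the annotation, even if the intact fusion is dimmer than the promoterless strain. Confirm it by transcribing intact and mutant templates in vitro. No loss means only that these elements showed no activity under these conditions. Until you have mutant or transcript evidence, mark the promoter unresolved.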